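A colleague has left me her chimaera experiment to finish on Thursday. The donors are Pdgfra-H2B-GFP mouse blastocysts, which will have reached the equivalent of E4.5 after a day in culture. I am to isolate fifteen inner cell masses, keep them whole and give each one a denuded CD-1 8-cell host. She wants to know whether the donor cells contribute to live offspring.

The thing I must control is which face meets the host. Under fluorescence, I will turn each donor's GFP-positive primitive endoderm against the blastomeres, leaving the epiblast pointing away, and stick them together in M2 with phytohaemagglutinin. I will check the position again in the culture drop. Simply dropping them together would leave some endoderm facing outward, where it stays and takes the place of trophectoderm. Those embryos could still cavitate and implant, so they would look promising while giving her no pups.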